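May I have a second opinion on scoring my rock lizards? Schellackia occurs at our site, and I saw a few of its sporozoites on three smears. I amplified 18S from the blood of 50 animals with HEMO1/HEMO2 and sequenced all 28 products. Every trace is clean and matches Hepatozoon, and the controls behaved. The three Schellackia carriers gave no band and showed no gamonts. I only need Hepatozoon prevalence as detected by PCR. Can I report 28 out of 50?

You used the HEMO pair, which is specific for hemogregarines, so your scoring stands. Schellackia causes trouble with HepF300/HepR900, which can amplify it preferentially and return a clean trace that hides Hepatozoon. It does not compete for your primers in that way, and your three carriers have already had the test that would settle their status.

Score them as "Hepatozoon not detected" along with the other negatives, with no extra assay. Report 28/50, or 56%, as prevalence detected by conventional PCR, naming the primers and giving the usual binomial confidence interval.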